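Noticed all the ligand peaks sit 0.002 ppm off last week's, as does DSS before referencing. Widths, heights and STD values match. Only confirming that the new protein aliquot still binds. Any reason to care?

No. DSS moved by the same amount, so it's just a referencing offset, typically from a small lock or temperature difference. Reference to DSS and carry on. With matching widths, heights and STD values, the new aliquot binds as the last one did.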